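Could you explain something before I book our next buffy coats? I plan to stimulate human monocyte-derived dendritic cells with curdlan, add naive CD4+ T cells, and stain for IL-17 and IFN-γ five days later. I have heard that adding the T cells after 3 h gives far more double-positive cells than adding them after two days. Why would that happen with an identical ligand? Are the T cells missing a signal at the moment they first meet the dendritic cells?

You heard correctly. Roughly three quarters of IL-17+ cells also make IFN-γ when the dendritic cells (DCs) have had 3 h with curdlan, against about a fifth when they have had 48 h.

The reason is that briefly primed DCs supply too little active TGF-β, which holds IFN-γ co-production down. To release it, they need the protease MMP14 and integrin αvβ8, and the integrin must first be induced by type I interferon. IFNB mRNA peaks near 2 h, while β8 protein appears near 8 h and peaks near 16 h. Active TGF-β is undetectable for the first few hours and present by 24 h.

Whether the first encounter is the decisive moment remains unsettled. An early gap may fix the phenotype, but these DCs might instead never activate enough TGF-β during co-culture.

Your plan is the same either way. Prime for 48 h and co-culture at 1:1 for five days. With the same donors and washes, include 3 h controls with and without 20 ng/ml active TGF-β1, expecting the supplement to bring co-producers down to about a fifth. Report that as a shortage of active TGF-β after 3 h priming.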